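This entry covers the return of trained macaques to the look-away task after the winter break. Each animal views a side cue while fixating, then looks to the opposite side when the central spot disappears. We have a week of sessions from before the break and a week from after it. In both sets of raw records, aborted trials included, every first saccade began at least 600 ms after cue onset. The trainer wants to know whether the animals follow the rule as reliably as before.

1. Consider the timing first. Averages mislead when some saccades start early enough to be guesses or reflexive glances, the latter peaking around 100 ms after the cue in macaques.
2. Note that these all started after 600 ms, well beyond recovery, so errors can be read as lapses. Labs report differing time courses, which you can check by confirming that faster and slower trials score alike.
3. Calculate correct / (correct + errors) per animal and week, and report the difference with a confidence interval. Ordinary percent correct answers the trainer's question.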